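Dear Colleague,

An electrophysiologist would reasonably expect a compound that excites an isolated neuron to excite it in tissue too. With nitric oxide in snail ganglia, almost nothing happens, probably because local production has already filled the demand. Suppress that production and the original dose works. A weak response can mean that the system got there before you. Keep this in mind for your thesis.

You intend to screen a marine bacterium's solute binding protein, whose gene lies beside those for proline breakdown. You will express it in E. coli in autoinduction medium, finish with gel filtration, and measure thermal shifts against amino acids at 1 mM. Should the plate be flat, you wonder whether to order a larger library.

Your expression cells stand where the ganglion does, surrounding the protein with the very compounds you will offer. It can probably hold one throughout purification, so the shift would be underestimated, and a larger library would lead you away from the answer. The neuron's messenger fades when synthesis stops, whereas your ligand can keep rebinding and needs prolonged removal.

Please don't let equilibrium calculations talk you out of this. No shift at millimolar ligand can become about 10 °C after thorough stripping. Dialyse against four successive lots of buffer, agitating strongly, and rerun your original plate with 20–40 µM protein. If that fails, try refolding from 6 M guanidine hydrochloride and test the plate once more before placing your order.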